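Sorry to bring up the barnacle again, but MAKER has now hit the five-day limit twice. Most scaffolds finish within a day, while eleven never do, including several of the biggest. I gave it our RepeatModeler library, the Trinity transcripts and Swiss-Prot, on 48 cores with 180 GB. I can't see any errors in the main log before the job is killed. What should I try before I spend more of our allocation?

My best bet is that those scaffolds are just slow, especially if MPI isn't working. Check top during a run, and if few cores are busy, launch an MPI-enabled MAKER with mpiexec -n 48 and cpus=1. Keep the same directory so it resumes.

First, though, look up the eleven in the master datastore index log, then read each one's run.log. Progress right up to the kill means they need more time or parallelism. A long stall in BLAST or Exonerate suggests unmasked repeats or transcript pileups, so mask tandem arrays and thin the Trinity set with CD-HIT-EST at 95%. FAILED entries point to a crash, so search the full stderr and check memory and temporary space.

RepeatModeler and RepeatMasker can miss long arrays, as they target interspersed elements and short units. To check, run Tandem Repeats Finder (2 7 7 80 10 50 500 -d -h -l 10) on hardmasked copies of the eleven, and pass any merged hits as GFF3 through rm_gff.

Test the smallest for a few hours. If it still sticks, split it at assembly gaps, or switch to BRAKER3.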